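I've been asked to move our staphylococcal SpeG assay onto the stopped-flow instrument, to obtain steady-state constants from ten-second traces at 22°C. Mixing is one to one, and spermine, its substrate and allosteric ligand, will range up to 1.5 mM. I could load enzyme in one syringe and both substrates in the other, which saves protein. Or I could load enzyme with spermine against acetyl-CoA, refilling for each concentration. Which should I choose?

The cell receives the same ingredients either way, but in one arrangement the protein has only seconds to respond to its regulator. Ligand-driven rearrangements, especially those involving several subunits at low concentration, can be much slower than catalysis. A short trace may then look perfectly straight while describing a protein that has hardly begun to adjust.

In plate assays, SpeG started without polyamine can seem about a thousandfold less efficient and give sigmoidal spermine curves, whereas primed enzyme gives hyperbolas. Structural priming is the probable explanation, though other assay conditions may contribute. I don't know the size of the effect on this instrument, but a shorter window is unlikely to help. Saving protein could leave me reporting low turnover and cooperativity that depend on how I loaded the syringes.

I'll take the second arrangement, and keep spermine in the upstream dilutions too. That means 4 mM with the 100 µg/mL stock and 0.4 mM with the 40× working stock. A twentyfold dilution into twice the desired spermine concentration fills one syringe, and 2 mM acetyl-CoA fills the other. Carryover adds 10 µM after mixing. One matched series with spermine-free enzyme should tell me how much the loading matters. For the constants themselves, I'll age each enzyme and spermine mixture until later shots give the same slope, and record that wait with the mixing order.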